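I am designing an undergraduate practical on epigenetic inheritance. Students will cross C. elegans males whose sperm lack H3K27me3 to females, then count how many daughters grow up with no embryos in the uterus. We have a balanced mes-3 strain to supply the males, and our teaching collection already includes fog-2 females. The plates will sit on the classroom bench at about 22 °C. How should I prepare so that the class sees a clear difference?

Change the mothers first, or the class may see only fertile worms. This sterility reportedly needs mothers that combine mes-3 heterozygosity with homozygous fem-2(ts). Although fog-2 also prevents selfing, it is an unvalidated replacement.

Keep mes-3(bn35)/hT2-GFP; fem-2(b245ts) at 15 °C. A generation before the class, move L4 hermaphrodites to 24 °C, collect their GFP-positive daughters, and confirm that these produce no self-progeny. Give students males raised at 15 °C from that same stock, GFP-negative for unmarked sperm and GFP-positive for controls. Put the matings in a 15 °C incubator until the offspring are adults.

Have students compare the two crosses within each offspring GFP class. Expect most daughters of mutant fathers to be sterile, even the heterozygotes, and few controls. If a group finds no difference, check their mothers and temperatures before crediting the offspring's working mes-3 copy.

Rehearse three times yourself. Evidence for the background requirement is thin, and 15 °C is simply known to work, so test any shortcut beside this cross. Tell students that the result applies to sensitized worms.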